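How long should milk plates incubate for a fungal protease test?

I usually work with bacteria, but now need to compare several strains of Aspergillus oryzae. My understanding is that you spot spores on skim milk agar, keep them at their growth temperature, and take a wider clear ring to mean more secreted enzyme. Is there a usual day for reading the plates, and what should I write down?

Read on day 10, after 3 days at 30 °C and then 7 days at 4 °C.

That second stage matters because this mould can grow over the ring you want to measure. Straight from the incubator, a quick spreader may look negative, while a younger colony may not have released enough enzyme. Chilling arrests expansion without fully stopping proteolysis, giving the ring time to emerge.

Use roughly 1,000 conidia per spot on equally deep replicate plates, keeping the nitrogen source constant. Pen in the colony borders before refrigerating, and don't let the agar dry. At the end, write down colony diameter C, outer ring diameter H, and (H − C)/2.

Those timings are a starting point with little validation. Try a few plates first to see that borders hold, a positive control clears, and sterile agar doesn't. Then treat every strain identically. Refrigeration is unnecessary if rings are already broad, and unsuitable if the fungus still spreads there. Expect only a coarse comparison, and back up key differences by assaying culture fluid.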